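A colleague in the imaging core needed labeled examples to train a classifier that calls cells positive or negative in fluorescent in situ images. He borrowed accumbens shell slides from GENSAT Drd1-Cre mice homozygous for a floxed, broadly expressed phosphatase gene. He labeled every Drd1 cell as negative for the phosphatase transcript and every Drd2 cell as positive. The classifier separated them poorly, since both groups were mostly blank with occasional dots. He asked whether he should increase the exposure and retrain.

Images like these can arise when both populations have lost the transcript. This driver can deplete it from most shell D2 neurons, perhaps through permanent recombination during development, perhaps indirectly. Meanwhile, a probe overlapping retained exons can detect truncated RNA, so around a fifth of truly null cells may show a dot. Longer exposure would not correct labels assigned on a false assumption.

That behavior is documented too narrowly to assume for this gene, and weak staining remains possible. To distinguish them, he should stain Cre-negative, conditional and germline-null tissue together with both markers, look up the probe's limits, and check for truncated RNA by RT-PCR spanning the deletion. After setting intensity and dot cutoffs on the Cre-negative and null slides, he should score blind and compute (conditional − null) / (Cre-negative − null) from each cell type's positive fractions.

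A D2 value far below one means that his positive examples were depleted, and the lending laboratory should be told. Either way, he should train on the Cre-negative and null tissue.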